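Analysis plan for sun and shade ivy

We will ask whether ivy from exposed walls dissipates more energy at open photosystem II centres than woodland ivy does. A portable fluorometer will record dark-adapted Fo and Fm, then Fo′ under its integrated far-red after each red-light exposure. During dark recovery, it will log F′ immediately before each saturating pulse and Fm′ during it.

Uncorrected data could understate dissipation, because integrated far-red can boost the measuring light and thus Fo′. We will therefore divide readings made under far-red by the on/off signal ratio of an inert fluorescent reference measured at identical settings. After subtracting photosystem I fluorescence, varied around 30% of Fo, we will estimate open-centre quenching as (Fo/Fo′ − 1) × Fm/Fo.

Each leaf's open-to-closed quenching ratio will be checked against the slope of Fm/F′ − 1 on Fm/Fm′ − 1, using near-simultaneous pairs taken after centres reopen. Disagreements will be investigated before habitats are compared.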